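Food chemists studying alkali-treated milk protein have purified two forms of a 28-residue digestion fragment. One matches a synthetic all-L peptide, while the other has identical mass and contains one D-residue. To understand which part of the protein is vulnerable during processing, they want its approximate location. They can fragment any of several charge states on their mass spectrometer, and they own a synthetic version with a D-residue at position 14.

Write the intensity of fragment j as S(j) = A × p(j), where A reflects the number of ions and p(j) is that fragment's share. Dividing by the sum over matched b and y ions cancels A. Inversion leaves masses untouched, so its signature is

Δp(j) = p(j, unknown) − p(j, all-L).

Shares also depend on precursor charge, and Δp can vanish even when every p is large enough to measure. Thus a full ladder proves nothing about suitability, and choosing a low charge to restrain proton mobility can erase the answer. Theory cannot yet predict this. Run the position-14 standard against all-L at each charge first, and keep whichever best reveals its site.

Estimate the shares from about twenty higher-energy collisional dissociation spectra per sample, starting at 20% normalised energy, matching within 10 ppm and distinguishing fragment charges. Apply t-tests to the y²⁺ differences, checking that all-L against itself gives approximately zero.

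Empirically, cleavage increases one or two bonds C-terminal to the inversion. Since y(n) leaves 28 − n residues behind, the top significant gain points to residue 28 − n or 27 − n. Allow a three-residue window and confirm by synthesis, as this pattern is established for only one other peptide. Sites near either end may give no signal.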